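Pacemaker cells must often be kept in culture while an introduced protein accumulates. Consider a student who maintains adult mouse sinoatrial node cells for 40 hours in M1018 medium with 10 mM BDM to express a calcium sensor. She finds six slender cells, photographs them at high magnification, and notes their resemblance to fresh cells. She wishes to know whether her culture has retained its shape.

The six cells were chosen by eye. BDM leaves a few looking fresh while the population shortens and rounds, as untreated cultures do. She should use 20 µM (S)-nitro-blebbistatin, which retains length and spindle fraction; roughly 6.5 µM blebbistatin retains length but sacrifices some spindles. Because laboratories report conflicting results, she should verify this by splitting isolations among the drugs and a drug-free control. In random wide fields at 0 and 40 hours, she should measure midline lengths and calculate 100 × elongated cells / all cells, rounded ones included.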